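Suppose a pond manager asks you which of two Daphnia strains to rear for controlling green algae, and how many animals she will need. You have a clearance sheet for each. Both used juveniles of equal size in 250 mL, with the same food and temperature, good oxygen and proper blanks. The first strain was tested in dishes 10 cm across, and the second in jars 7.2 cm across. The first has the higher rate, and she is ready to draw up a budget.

Her budget rests on dividing the required daily clearance by clearance per animal, so any bias in that rate carries into both the choice and the cost.

Work out the shape of the water first. Depth is 4V/(πD²), for volume V and internal diameter D, which gives 3.2 cm in the dishes and 6.1 cm in the jars. Divide by diameter and you get about 0.32 and 0.85. At the higher ratio, we expect Daphnia to swim more slowly and clear less, however good the oxygen and blanks. The second strain may simply have had the less favourable container.

So retest before you rank. Put both strains in both shapes, with about six grazed vessels per combination and six blanks per shape, keeping stocking, food and mixing equal. Compare strains within each ratio. If you change volume, preserve that ratio, because deepening lowers clearance and widening generally raises it.

Then be careful with her head count. Small-vessel evidence cannot give you a pond rate, particularly with sunlight and predators present. Measure clearance under conditions nearer hers before she spends money.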